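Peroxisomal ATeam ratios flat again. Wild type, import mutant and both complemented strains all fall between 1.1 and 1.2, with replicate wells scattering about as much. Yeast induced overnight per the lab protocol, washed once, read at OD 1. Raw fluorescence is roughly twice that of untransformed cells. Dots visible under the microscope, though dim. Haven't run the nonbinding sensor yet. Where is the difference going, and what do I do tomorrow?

My best bet is that background is swamping the difference. At twice untransformed fluorescence, half your signal is autofluorescence and scatter, which pulls every strain towards the same ratio. Next likeliest are ATP depletion after washing and a sensor that isn't responding, through poor maturation or an unsuitable affinity. Mistargeted cytosolic sensor would also dilute any difference.

Tomorrow, use just wild type and mutant:

- Subtract identically induced, OD-matched untransformed cells from each channel before taking the ratio. Try this on today's data too.
- Wash twice and read promptly at OD 3 in 25 mM MES, pH 6, with 2% glucose to maintain cytosolic ATP, using black plates. Excite near 435 nm and collect near 475 and 527 nm.
- Treat a glucose-free aliquot with 10 mM azide plus 20 mM 2-deoxyglucose and follow it for 30 minutes. The wild-type ratio should fall.
- Run the nonbinding sensor alongside and subtract its ratio. A similar shift in both sensors suggests pH or optical effects. Include cytosolic ATeam if you have it.

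If only cytosolic ATeam responds, improve the peroxisomal signal with fresh transformants or a stronger promoter, or measure individual dots by microscopy. If bright dots still don't respond, try another affinity variant. If both strains respond well from the same starting ratio, either the sensor is saturated or their resting ATP is similar, so compare them during fatty acid oxidation.

Once those two separate, if you're complementing with ABCD2 or ABCD3, grow all strains on ethanol without oleate or Tween 80, since oleoyl-CoA appears to compete with ATP for these transporters.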